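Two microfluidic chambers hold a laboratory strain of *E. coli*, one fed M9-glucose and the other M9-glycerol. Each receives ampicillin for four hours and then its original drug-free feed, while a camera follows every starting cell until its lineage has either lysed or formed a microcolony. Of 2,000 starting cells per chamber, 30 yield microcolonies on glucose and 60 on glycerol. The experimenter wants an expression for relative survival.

These counts arise because each of N starting cells leaves regrowing descendants with some probability s. The expected number of successes is Ns, so k observed successes give the estimate s = k/N.

Transfer to rich agar would multiply s by a recovery fraction, which can be far smaller for fast-growing cultures and would call for counting in liquid instead. Here the cells recovered in their own medium and regrowth was watched directly, so no plating loss enters. The ordinary ratio holds: (60/2,000)/(30/2,000) gives about twofold higher survival on glycerol.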